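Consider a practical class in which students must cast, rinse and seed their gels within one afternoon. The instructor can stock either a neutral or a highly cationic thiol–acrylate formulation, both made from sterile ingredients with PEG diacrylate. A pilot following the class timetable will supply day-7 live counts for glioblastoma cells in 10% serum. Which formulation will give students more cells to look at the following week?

Each count arises from a formulation and its handling after curing, so write it as N(formulation, handling). The advantage of the charged gel is then

R(handling) = N(charged, handling) / N(neutral, handling).

With rinsing alone, R is well above one. In the glioblastoma line and gel family where this is known, several days of water dialysis followed by ethanol multiply the denominator by roughly ten and leave the numerator about the same. R then falls to about one, for reasons that remain unknown. It follows that anyone claiming that cells need charge must measure R under both kinds of handling.

The instructor, however, needs only to predict counts on gels seeded the afternoon they are cast. That timetable fixes the handling as rinsing, so the relevant quantity is R(rinsed), which the pilot measures directly. Whatever causes the gap, the students' gels will share it.

Run the pilot as planned, average the live counts for each formulation, and stock the one with more cells as prepared, which should be the highly cationic gel.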